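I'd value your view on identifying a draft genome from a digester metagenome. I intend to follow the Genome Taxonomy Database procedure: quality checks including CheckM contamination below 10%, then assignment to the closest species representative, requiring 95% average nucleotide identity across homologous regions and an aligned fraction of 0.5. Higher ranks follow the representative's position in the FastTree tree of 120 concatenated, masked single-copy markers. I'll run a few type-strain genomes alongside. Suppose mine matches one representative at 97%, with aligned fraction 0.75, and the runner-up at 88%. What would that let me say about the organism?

I'd start with the margins. Your 97% identity is two points above the species threshold, and an aligned fraction of 0.75 is well above the required 0.5. The runner-up, at 88%, is a relative far outside the species boundary, so there is only one candidate.

Since this genome comes from a metagenome, I'd ask whether contigs from other organisms could have produced that match. Identity is calculated only over regions that align. Unrelated contigs would mostly fail to align, which can lower the aligned fraction but leaves identity almost untouched. Contigs from a close relative could align, but they would have little weight. As a rough calculation, even if a tenth of the aligned sequence were foreign and matched the representative perfectly, the remainder would still average about 96.7%. To fake this result, much of the bin would have to belong to another organism, which is hard to square with passing your quality checks.

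Could a few foreign markers move it in the tree? That would matter more for a genome with no species match, where its own placement determines the classification. Yours inherits its higher ranks from the representative, and you aren't creating a new taxon. The type strains should return their expected GTDB assignments, confirming that the procedure ran properly.

The unaligned quarter is also unsurprising, since strains differ in accessory genes and draft genomes have gaps. It means that particular metabolic abilities are best read from your own gene annotations.

So you could confidently say that your organism belongs to that representative's GTDB species and shares its genus and higher lineage, while being a different strain. If the name is a placeholder, the assignment holds equally well, though the species may have no formal description. Report the name and GTDB release together with the identity, aligned fraction, completeness and contamination.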